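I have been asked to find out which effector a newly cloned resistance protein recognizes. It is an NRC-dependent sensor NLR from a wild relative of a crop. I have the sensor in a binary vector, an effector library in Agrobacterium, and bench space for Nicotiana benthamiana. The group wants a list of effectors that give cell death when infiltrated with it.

Death will only mean recognition if the sensor is silent without an effector. A foreign sensor can switch on N. benthamiana's own NRC helpers unprovoked, which would make my whole library look positive. A weaker promoter might not stop that.

So I will first infiltrate the sensor alone into wild-type and nrc2/3/4 plants. If it is quiet and functional in wild type, I can screen there. If only wild type dies, I need to replace the helpers. That requires the knockout, since adding a better helper to wild type leaves the troublesome ones in place.

I will clone the donor species' NRCs under 35S and try each in the knockout, with and without my sensor. I want one that stays quiet both ways yet supports death with a known compatible sensor and effector.

Every test spot in the knockout then gets sensor, that helper and one effector, starting at OD600 0.2 and scored at three days. Omitting the effector gives my negative control, and the known pair plus helper gives my positive. Hits should disappear when I substitute an unrelated sensor.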